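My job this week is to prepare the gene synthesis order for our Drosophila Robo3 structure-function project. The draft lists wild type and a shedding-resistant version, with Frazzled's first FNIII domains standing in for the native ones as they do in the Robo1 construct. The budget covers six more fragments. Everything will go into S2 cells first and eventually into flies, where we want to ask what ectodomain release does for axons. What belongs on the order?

I can't call that second item shedding-resistant. In cultured cells, Robo3 with those domains is cut into the same pattern as before. It also stops detectably pulling down RPTP69d, and RPTP69d no longer lifts its surface level, most likely as a result of the missing interaction. It is useful to me as a non-binding control.

The spare fragments are better spent on three truncations to size the cleavage products, followed by three small edits around the site they point to.

I'll put each edit next to wild type in S2 cells, plus and minus RPTP69d. I need fragment blots of cells and medium, a co-immunoprecipitation, and biotinylated Robo3 divided by input.

If an edit lowers release and keeps both binding and the surface rise, it goes into flies, where I'll recheck cleavage in neural tissue. If release stays high, I'll try other residues or different swap junctions. If release drops but RPTP69d regulation goes too, I can't pin a phenotype on shedding alone.

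I'll order wild type, the relabeled chimera and the truncations now.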